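The antimicrobial peptide plectasin assembles on membranes containing the cell wall precursor lipid II. Yet practical experience is that confocal microscopy of giant vesicles shows no clusters when the dye NBD sits in its usual position, on the lysine of lipid II's peptide stem. Clusters do appear with the dye on the lipid tail. A negative with the lysine probe can therefore lead you to dismiss real assembly.

**Why would the lysine label matter?**

The site looks safe: the lysine side chain stays mobile with plectasin bound and is not needed for binding. However, the backbone of the first three stem residues, including the lysine, is rigid in the complex. This suggests contact, so the dye may disrupt binding or assembly. An untested alternative is that assemblies still form but dim the dye, leaving no visible patches.

**What should I do?**

For plectasin, put NBD at the far end of the isoprenyl tail. Use 0.4 mol% probe in DOPC giant vesicles with 1 µM plectasin, and compare with untreated vesicles. This probe requires custom synthesis and may not behave exactly like native lipid II.

To establish that the ligand itself assembles, use a dye-free method. One option is atomic force microscopy with 1% lipid II. Another is signal-enhanced solid-state NMR with 0.5 mol% lipid II, detecting contacts in an equimolar mixture of separately nitrogen-15- and carbon-13-labelled ligand. Both need specialist equipment. Include membranes without lipid II.

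**What if another ligand gives a negative with the lysine probe?**

Compare both probes at 0.4 mol% under matched conditions, including untreated vesicles and a teixobactin positive control. If only the tail probe shows clusters and a dye-free method confirms assembly, switch probes. That result establishes a false negative but not its cause. If both now show similar clusters, keep the lysine probe. If neither does, both may have failed, so use a dye-free method before ruling out assembly.

**How far does this apply?**

Experience of this false negative comes from plectasin with NBD. It is not an established rule for stem-binding ligands, but leaving the stem free does not guarantee a reliable lysine probe either.

**When is the lysine probe still right?**

Keep it for teixobactin, or when it already shows clear ligand-dependent patches and you only need to detect clustering. When it shows nothing, move the dye to the tail and confirm the result without dye.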